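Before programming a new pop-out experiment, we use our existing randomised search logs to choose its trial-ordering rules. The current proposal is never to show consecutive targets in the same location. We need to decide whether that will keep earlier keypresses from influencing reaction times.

1. Regress logged reaction times on response match, location match, their interaction and colour match at lags one to eight jointly. Moving the target may remove the latest response's influence while older responses still carry over.

2. Compare, by AIC, fading-history models whose carryover is uniform, same-location-only or declining with distance. A gradient would make separation matter too.

3. Trust the rule only if different-location effects are convincingly negligible at both recent and older lags, and older same-location effects are too. Delayed transfer is not firmly established, so let your logs decide.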